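A plant biologist would naturally assume that tissue still untransformed after the usual three days with Agrobacterium resists gene transfer. Impatiens buds, however, do well when given six. Why they need longer is unknown, but the point is general: a deadline drawn from quicker cases cannot distinguish slow from unable.

**Worked case**

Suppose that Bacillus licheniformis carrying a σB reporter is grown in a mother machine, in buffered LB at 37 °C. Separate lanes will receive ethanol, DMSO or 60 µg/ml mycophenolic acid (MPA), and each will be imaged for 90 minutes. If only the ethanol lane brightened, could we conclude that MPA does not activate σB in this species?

An unfamiliar case is being judged within one short window, where delay and failure look alike. The 90 minutes correspond to the three days, and the MPA lane to the buds. Ethanol would show that the reporter works, but not that the wait was sufficient, so a real response could be denied.

In B. subtilis, timing depends strongly on the stressor. CCCP at 40 µM gives a transient signal, half-maximal in about 20 minutes, while this MPA dose takes about 190 and gives a sustained one, probably delayed by its indirect action. A similar lag in B. licheniformis is only a suspicion. To check, image MPA and DMSO lanes every 10 minutes for at least 10 hours, longer if the signal is still climbing. If a plateau appears, score four to six frames on it, minus baseline.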